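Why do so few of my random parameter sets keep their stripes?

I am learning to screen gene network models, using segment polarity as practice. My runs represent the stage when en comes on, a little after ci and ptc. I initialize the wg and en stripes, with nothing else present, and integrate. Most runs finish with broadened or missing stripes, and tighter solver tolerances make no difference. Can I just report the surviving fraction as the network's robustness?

Most people would first sprinkle a little noise on the zeros, get a similar answer, and conclude that initial conditions do not matter. But nearly zero CN represses en no better than zero CN. Your cells should already contain this repressor. While they manufacture it, WG can flip en on in the wrong places, even with parameters that could hold perfect stripes.

Add a step inside your parameter loop. Take the equations for ci, CI, CN, ptc and PTC in one cell, clamp EN and HH to zero, and ask a root finder for their steady state. Try a few guesses. Avoid taking the end of a long integration, because this module can oscillate, and never reuse one solution across parameter sets.

Copy the five values into all cells, including wg cells, except those of the en stripe. Keep your stripe seeds at 1, and leave hh and the other absent species at zero.

You might recover several times as many successes, though the evidence for that size is limited to one model. Run the same parameters from both starts and publish both fractions, since beginning closer to the target is also an easier test.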